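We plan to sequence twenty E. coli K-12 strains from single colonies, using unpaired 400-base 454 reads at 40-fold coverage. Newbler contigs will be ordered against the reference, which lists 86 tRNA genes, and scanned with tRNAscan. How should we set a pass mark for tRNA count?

**Best answer:** Most people would worry about depth, but 40-fold is ample for this assembly.

Look instead at whether everything you're counting is equally recoverable. Sequences that a procedure handles badly stay scarce however much data you collect. In transposon mapping, one end of a real insertion can yield no reads despite deep sequencing, probably because local sequence hampers amplification and alignment, so demanding both ends rejects good insertions.

Your awkward sequences are repeats longer than a read, where many tRNA genes live. Demanding 86 would fail every sound draft.

Subtracting duplicates still overshoots, because contig-breaking tandem arrays tend to be lost outright, along with most tRNAs in rRNA operons. Expect about 46, with no gain from further coverage. Start with a window of 39–53, which is reasonable but unvalidated, then centre it on the median of several trusted assemblies processed identically. Align outliers to the reference before resequencing them.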